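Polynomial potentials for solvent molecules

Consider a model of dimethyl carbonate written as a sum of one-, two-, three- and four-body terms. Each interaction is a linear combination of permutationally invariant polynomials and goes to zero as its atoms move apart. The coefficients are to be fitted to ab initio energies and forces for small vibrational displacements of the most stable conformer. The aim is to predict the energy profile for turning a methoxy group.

Set the one-body terms to isolated-atom energies, computed in their ground spin states at the training level of theory. Fit forces and the total energy minus these atomic contributions, allowing no adjustable constant. In any expansion of this kind, the zero affects the extrapolated shape. Removing the dataset mean improves test errors a little, but implies that the molecule is unbound, and an unexplored rotational barrier may become a spurious valley. The argument follows from body ordering, though direct evidence is sparse, so compare the predicted profile with an ab initio scan.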